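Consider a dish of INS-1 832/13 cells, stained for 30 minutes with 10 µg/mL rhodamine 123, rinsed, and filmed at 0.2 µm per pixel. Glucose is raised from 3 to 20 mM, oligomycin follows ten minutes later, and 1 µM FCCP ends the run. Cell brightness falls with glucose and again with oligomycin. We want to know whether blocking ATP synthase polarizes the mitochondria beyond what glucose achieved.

Take the potential signal from a nuclear region verified to contain no mitochondria. The reason follows from where the light originates.

Write whole-cell fluorescence as W = M + C, the mitochondrial and cytosolic contributions. Hyperpolarization draws dye into mitochondria, where quenching hides the gain. If ΔM = 0, then ΔW = ΔC.

Now let M = 10 and C = 1, a conservative ratio. Halving C gives W = 10.5. Dimming M by 5% also gives 10.5. Oligomycin can cause such dimming, so W cannot distinguish these explanations, however often we replicate or rescale it.

We therefore need each term separately. Mitochondria are fine structures, so spatial high-pass filtering yields a signal that follows M. Nuclear dye equilibrates with cytosolic dye, so it follows C. Because mitochondria move, draw nuclear regions within the gaps of a maximum projection of all filtered frames. From unfiltered images, calculate N(t) = (nuclear intensity − background)/(baseline nuclear intensity − background), and confirm that FCCP increases it.

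Falling N indicates hyperpolarization, semiquantitatively. Falling W and M with constant N provide no evidence of it.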